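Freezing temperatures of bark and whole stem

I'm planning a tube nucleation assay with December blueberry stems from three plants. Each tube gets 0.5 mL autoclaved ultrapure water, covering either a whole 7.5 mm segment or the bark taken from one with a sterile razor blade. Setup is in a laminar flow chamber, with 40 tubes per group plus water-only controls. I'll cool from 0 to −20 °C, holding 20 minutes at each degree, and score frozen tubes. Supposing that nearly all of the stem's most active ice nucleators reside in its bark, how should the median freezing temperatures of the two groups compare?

I start from the fact that a tube freezes when its single most active nucleator fires. What counts is the number of the best sites per tube, and the bark from one segment carries nearly the same set as a whole segment. Bark may be only a quarter or so of the mass, but nothing here is normalized by mass, so it gains no advantage from being enriched.

Could peeling change the number of effective sites? Some bark may stay on the wood, while cutting may expose more sites to water. Suppose recovery is 80%, or access improves twofold. For efficient biological nucleators, the cumulative number of active sites typically climbs steeply with cooling, often roughly tenfold within a degree or two. A twofold change then shifts the median by about 0.3 to 0.6 degrees, less than one step. The whole segment is also hydrated and open at both ends, so ice starting inside can readily reach the surrounding water. Leached solutes matter even less: roughly a milligram of sugar in 0.5 mL lowers the freezing point by only about 0.02 degrees.

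I also need to compare the rates and the available range. Half a millilitre equilibrates within a few minutes in a cooling bath, well inside the 20-minute hold, and some tens of milligrams of wood add little thermal mass. Near zero, ice grows slowly, but the hold should allow it to become visible. Clean water blanks usually last until around −15 °C or below, so background nucleation should hardly compete.

I expect the two medians to be essentially the same, within about one 1 °C step, probably a few degrees below zero and far warmer than the blanks. That match is what localization in bark predicts. Adding the leftover wood and pith as a third group would show the other side, since they should freeze colder.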